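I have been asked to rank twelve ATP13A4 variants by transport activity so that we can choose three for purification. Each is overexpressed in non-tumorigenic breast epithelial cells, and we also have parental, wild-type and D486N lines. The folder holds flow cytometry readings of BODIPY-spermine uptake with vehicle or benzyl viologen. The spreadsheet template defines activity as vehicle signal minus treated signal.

That definition only works if the drug blocks the uptake I am ranking. Benzyl viologen can inhibit native uptake in breast cancer cells yet leave uptake driven by overexpressed ATP13A4 unchanged in this background. Even wild type could score near zero, and I would be choosing proteins from noise.

I can get a provisional ranking from the vehicle wells by subtracting the catalytically dead D486N signal from each variant's signal, after background correction. I should also check that expression is comparable.

For drug confirmation, I will use methylglyoxal bis(guanylhydrazone), or MGBG, which competes for uptake. I will pretreat at 10 µM for 30 minutes, add 1 µM probe for two hours, wash, and read mean fluorescence. The gap between wild type and D486N should shrink, while parental and D486N readings barely move. Overexpressers are sensitized to MGBG, so I need a viability stain.

MGBG is not specific to ATP13A4 and may block only partly, so the final three will still be chosen on their signal above the dead mutant.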